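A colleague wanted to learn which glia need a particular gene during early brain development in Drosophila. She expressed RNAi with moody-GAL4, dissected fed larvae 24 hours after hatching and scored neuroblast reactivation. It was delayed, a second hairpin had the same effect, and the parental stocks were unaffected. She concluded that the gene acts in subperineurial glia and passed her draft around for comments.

A knockdown phenotype arises from RNAi acting wherever the driver is expressed. For moody-GAL4 in brains this young, that includes most subperineurial glia and close to half of neuropil glia. Her result could come from one population or both, and none of her controls distinguishes them.

She should drive a nuclear reporter under identical rearing conditions, co-stain for Repo and image complete hemispheres at 24 hours, keeping the nerve cord separate. Without looking at the reporter, she should identify glia at the surface, within the cortex and along the neuropil border. Coverage is a subtype's labeled nuclei divided by all its nuclei. Specificity is labeled subperineurial nuclei divided by all labeled nuclei. Her own counts matter because the expected proportions have little independent confirmation.

If the pattern holds, the draft should read, "The gene is required in moody-GAL4-expressing cells, including subperineurial glia and a subset of neuropil glia." Her original claim needs a further knockdown that demonstrably spares neuropil glia and still delays reactivation.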